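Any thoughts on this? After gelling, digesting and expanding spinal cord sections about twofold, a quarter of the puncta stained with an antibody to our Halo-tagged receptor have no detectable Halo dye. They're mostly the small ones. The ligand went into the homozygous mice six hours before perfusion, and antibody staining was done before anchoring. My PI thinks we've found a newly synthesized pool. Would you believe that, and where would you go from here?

I wouldn't believe it yet. My bet is that digestion released dye-bearing Halo fragments, pushing small puncta below detection while the amplified antibody signal survived. Incomplete labeling in vivo and nonspecific antibody puncta come next.

First, compare neighboring sections with and without digestion. Lightly anchored brain sections can expand twofold in water unsoftened, using 2.7 M acrylamide, 0.2 M sodium acrylate and 0.02% bisacrylamide. Results vary between labs and cord may differ, so check for cracks. Keep SDS (try 200 mM, 70°C, two hours, after overnight anchoring) as a fallback, since it also risks signal. If skipping digestion shrinks the unlabeled fraction, you were losing dye. Check the antibody on knockout tissue if available.

Then perfuse a mouse about an hour after ligand, when little new receptor should exist. If a quarter are still negative, synthesis is unlikely. For positive evidence, chase with a second ligand color at six hours, using an immediate chase to check pulse saturation. Small puncta that gain the second color only after the delay would support your PI.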